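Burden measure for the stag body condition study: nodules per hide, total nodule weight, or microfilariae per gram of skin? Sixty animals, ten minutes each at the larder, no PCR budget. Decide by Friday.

Use nodule counts, but per stag, covering both hide and carcass. In red deer, Onchocerca jakutensis nodules come away with the hide, while O. flexuosa nodules tend to stay in the fascia of the back muscles, so a heavily infected stag can have a nearly clean hide. Counting fits into ten minutes, costs almost nothing and gives a reasonable index of the burden of nodule-forming worms.

Total weight would suit a question about the amount of affected tissue, but excision takes too long on heavily infected stags, and much of the weight is host capsule. Microfilariae per gram is better for transmission studies, but needs incubation and microscopy and varies greatly with skin site.

Lay each hide flesh side up under a low, angled lamp and search by eye and hand in the same order for four minutes, recording back, flanks and thighs separately. Spend another four on the carcass before trimming, from shoulder blades to sacrum and over the thighs. Record the two surfaces separately and add them for the total. Use the remaining time to cut open doubtful lumps, excluding warbles and abscesses. Ideally, count before seeing the condition measurements, and have a second person recount ten stags to check repeatability.

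Keep burden as a count in the analysis, and include age and cull date, because stags lose so much condition over the rut that it could swamp any parasite effect. If condition is based on carcass weight, adjust for size with jaw or hind foot length. Sixty animals will support little more than those predictors.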